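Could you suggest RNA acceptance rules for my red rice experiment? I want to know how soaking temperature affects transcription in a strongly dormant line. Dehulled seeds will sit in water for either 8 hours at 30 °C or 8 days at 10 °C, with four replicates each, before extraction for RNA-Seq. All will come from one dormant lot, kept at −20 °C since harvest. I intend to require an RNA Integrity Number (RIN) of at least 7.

Your threshold is appropriate. The time to reconsider it is when a design includes warm-afterripened seed. There is a red rice in which 16 weeks of dry storage at 30 °C leaves fully germinable seeds about two RIN units below dormant ones once imbibed, so that an ordinary cutoff can eliminate a whole group.

Your seeds, however, all come straight from the freezer and are still dormant. A soak at 30 °C is not dry afterripening, and imbibed dormant seeds retain a high RIN, roughly 8–9. You have no reason to negotiate a lower limit with the facility.

Freeze the seeds in liquid nitrogen at the end of each soak, grind them cold and use your normal protocol for starchy tissue. Put both treatments in each extraction batch, and save some powder. Measure RIN on every preparation, and treat a low value as an ordinary failure: check handling and reagents, then extract that sample again.

Keep the cutoff at 7, and make libraries from the passing samples with one kit and equal RNA input.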